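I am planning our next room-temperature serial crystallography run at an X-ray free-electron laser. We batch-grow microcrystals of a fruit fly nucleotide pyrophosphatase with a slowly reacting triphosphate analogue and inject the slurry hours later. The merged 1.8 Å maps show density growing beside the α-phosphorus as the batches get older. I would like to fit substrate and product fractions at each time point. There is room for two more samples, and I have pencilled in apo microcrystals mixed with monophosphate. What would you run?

Give priority to an identical analogue slurry, aged without replenishment until hydrolysis finishes. Confirm that omit maps retain only the monophosphate, build it from that density, and fit each time point as substrate (q) plus this product (1 − q).

Product generated inside crystals can preserve its inverted, on-axis oxygen even when metal and leaving group are no longer visible. Mixed-in product may relax elsewhere, leaving your growing density to masquerade as an intermediate. Evidence is limited to one enzyme, so use the second slot for your pencilled sample and compare poses.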